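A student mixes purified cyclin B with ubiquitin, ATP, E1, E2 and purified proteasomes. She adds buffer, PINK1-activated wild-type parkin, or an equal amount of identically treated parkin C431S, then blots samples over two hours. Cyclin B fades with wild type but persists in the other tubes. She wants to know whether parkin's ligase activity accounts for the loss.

**1. When can protection by a catalytic-cysteine mutation be misleading?**

It can mislead when the target is being made from a gene that parkin can repress. The mutation may remove repression too, so restored synthesis passes for blocked degradation. In cells, that calls for intact parkin carrying a nuclear export signal, together with mRNA measurements.

**2. Does that concern apply to these tubes?**

No. They contain a fixed supply of purified cyclin B and no means of transcription or translation. There is nothing to repress and no nucleus to leave. C431S is an appropriate control, and the ordinary reading holds: the loss depends on parkin's ligase activity.

**3. How should she complete the analysis?**

She should divide each band by its time-zero value and compare decay curves across independent reactions. Because ubiquitination alone can shift protein out of the main band, she should inspect the whole lane and include a proteasome inhibitor to confirm destruction. Her conclusion covers this reconstituted system and leaves open how parkin controls cyclin B in cells.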